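A total named after one ingredient still contains all the others. The residue of detergent-extracted cells, for example, is often read as microtubule-bound protein, but it includes nuclei. When a drug removes microtubules, the motor dynein actually increases there, probably by relocating to the nuclear envelope. The residue then overstates what microtubules hold.

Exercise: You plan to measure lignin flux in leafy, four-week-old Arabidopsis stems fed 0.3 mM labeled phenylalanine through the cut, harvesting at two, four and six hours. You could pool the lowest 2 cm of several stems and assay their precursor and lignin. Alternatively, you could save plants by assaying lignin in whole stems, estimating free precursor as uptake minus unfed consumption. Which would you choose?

Solution: The second design calls everything unaccounted for "free precursor", so any neglected process inflates it. Just as nuclei contribute to the residue, label diverted into other tissues and products contributes to this balance. You would believe the entire stem richly labeled, and mistake its diluted lignin signal for sluggish synthesis.

Choose the first design. Although native pools are alike along the stem, the lowest 2 cm is 20 to 30 times richer in free label than the rest. It probably captures incoming phenylalanine, and apparently lignifies faster when fed. Pool about ten rinsed basal segments per replicate, measure labeled and unlabeled precursor at each harvest, and take flux from the slope of labeled lignin against time. Compare feed doses before describing that flux as native.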